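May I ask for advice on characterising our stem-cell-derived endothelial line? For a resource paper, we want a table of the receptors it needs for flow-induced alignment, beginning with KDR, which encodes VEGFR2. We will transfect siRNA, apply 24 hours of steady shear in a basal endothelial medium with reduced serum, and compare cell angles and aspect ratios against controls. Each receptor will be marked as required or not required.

A quick "not required" could present a result peculiar to your medium as a property of your line. HUVECs with VEGFR2 silenced still align and elongate in EBM-2, yet both responses are suppressed in M199 at the same serum level. That isn't established for stem-cell-derived endothelium, so test yours. Shear controls and knockdowns equally in both bases, each with 2% serum and no growth supplements, checking silencing and confluence. Compare the knockdown effects, give your table a column for each medium, state the shear, and mark any disagreement as medium-dependent.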